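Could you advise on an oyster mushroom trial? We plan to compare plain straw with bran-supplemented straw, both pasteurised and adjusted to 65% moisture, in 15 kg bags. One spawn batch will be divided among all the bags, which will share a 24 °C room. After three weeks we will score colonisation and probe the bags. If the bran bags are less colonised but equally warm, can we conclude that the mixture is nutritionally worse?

Most people would ask about uneven spawn quality, but your single batch answers that. My concern is the three weeks in which nobody looks. Processes that run at different speeds can separate widely and then meet again. Immunologists see this when a weak T cell receptor, left overnight, drives an activation marker to the same plateau as a strong one.

Your bags could likewise converge in temperature. Bran may fuel an early burst of heat that checks the mycelium and then dissipates, leaving you to blame the nutrients.

That is a suspicion for your bags, but black soldier fly feeds do self-heat on different schedules, differing by over 20 °C in one room and then finishing alike. A final reading cannot exclude earlier overheating. Put probes in the bag centres at spawning, read them at least daily, and compare the height, timing and duration of the peaks. If the histories differ, report the combined effect of the mixture and the conditions it created.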